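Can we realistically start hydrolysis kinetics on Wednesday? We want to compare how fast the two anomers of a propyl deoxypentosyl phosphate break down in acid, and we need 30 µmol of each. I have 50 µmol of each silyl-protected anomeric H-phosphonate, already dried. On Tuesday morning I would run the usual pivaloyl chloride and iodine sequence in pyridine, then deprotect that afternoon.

Postpone the kinetics and make more precursor. With sugars this reactive, pyridine can replace the anomeric phosphorus group, diverting much of your stock into glycosyl pyridinium salts. Couple in the less nucleophilic 2,6-lutidine instead, with five equivalents of propanol and 4.5 of pivaloyl chloride, watching by ³¹P NMR for about a day. Keep the oxidation pyridine-free as well (1.5 equivalents of iodine, 50:1 lutidine/water, 0 °C, one hour).

At roughly 40%, each batch provides only 20 µmol before deprotection. That yield is extrapolated from one sugar, so confirm it on a portion.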